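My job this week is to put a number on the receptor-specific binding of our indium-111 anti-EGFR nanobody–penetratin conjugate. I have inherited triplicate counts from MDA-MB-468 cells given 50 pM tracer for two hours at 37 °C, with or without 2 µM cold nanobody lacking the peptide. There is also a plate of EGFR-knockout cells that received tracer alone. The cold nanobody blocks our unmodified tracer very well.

That knockout plate is missing its blocked partner. Cold nanobody might pull conjugate off those cells as well, however cleanly it works against unmodified tracer. I therefore cannot even say that "at least" the displaced amount is on EGFR.

I will rerun both lines together, blocked and unblocked, with equal cell numbers. My estimate will be the activity lost on parental cells minus the activity lost on knockouts, with all four errors propagated. Support for this adjustment is thin, but the knockout pair will show whether I need it.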